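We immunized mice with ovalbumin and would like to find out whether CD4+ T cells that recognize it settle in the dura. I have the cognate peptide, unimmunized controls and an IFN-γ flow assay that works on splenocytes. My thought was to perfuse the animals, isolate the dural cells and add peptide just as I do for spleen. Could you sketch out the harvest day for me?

Add the peptide before isolating any cells. Antigen-specific cells will be rare, and dural suspensions reportedly survive stimulation less well than intact tissue.

After perfusion, immerse each whole dura in RPMI containing 10% serum, HEPES, brefeldin A and about 1 µg/mL peptide. Allow four hours at 37°C, then give it 30 minutes in collagenase D and DNase I before straining and staining. Include your unimmunized mice and separate no-peptide duras. Since evidence for the survival advantage is limited, rehearse both orders on a few primed animals, checking live CD4+ recovery and IFN-γ above background.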